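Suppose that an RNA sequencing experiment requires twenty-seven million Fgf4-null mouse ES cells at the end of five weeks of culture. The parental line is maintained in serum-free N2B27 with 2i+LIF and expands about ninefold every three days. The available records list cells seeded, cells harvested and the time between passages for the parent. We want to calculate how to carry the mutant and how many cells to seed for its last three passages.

The usual calculation gives the mutant the parent's medium and growth rate, since FGF4 acts upstream of MEK, which 2i already inhibits. Its flaw is that Fgf4-null cells can nonetheless proliferate severely more slowly during long-term serum-free culture in 2i+LIF.

To see the cost, consider how the counts arise. A seed of S cells with net doubling time T yields H = S × 2^(t/T) after time t. Fold expansion is F = H/S, which gives T = t × ln(2)/ln(F).

After a 1:R split, the next flask starts with S × F/R cells. The stock therefore shrinks whenever R exceeds F, making 1:F the thinnest sustainable split.

If all cells are replated, k passages yield S × F^k, so a target N requires at least N/F^k. The parental F of 9 suggests seeding about 37,000 cells. If the mutant's F were 3, purely for illustration, those would yield one million instead of twenty-seven million.

Because F is raised to a power, protecting growth matters most, and the procedure follows.

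1. From the start, culture the mutant on fibronectin with 10% fetal bovine serum in 2i+LIF, comprising 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF.

2. Calculate splits and the final seed from its latest F, which may remain below the parent's.

3. Take serum away at least one day before the experiment, since its signals could obscure endogenous ones. Consider giving the parental control an identical history.

4. Sum ln(F)/ln(2) across passages and plot these cumulative doublings against time for both lines. Constant growth gives a straight line, while a late slowdown flattens it. Investigate flattening with sister cultures in the presence and absence of serum, ideally using independent clones.

The equations cannot predict when or how far F will fall. The slowdown is an unexplained observation in one parental background, so both must be measured.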